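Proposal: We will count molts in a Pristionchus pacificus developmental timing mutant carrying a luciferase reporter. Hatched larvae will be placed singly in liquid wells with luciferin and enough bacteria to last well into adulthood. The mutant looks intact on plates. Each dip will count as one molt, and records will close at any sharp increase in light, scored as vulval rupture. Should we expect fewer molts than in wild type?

Review: Starvation could stall development in a long run, but the food provided answers that objection.

My concern is that the scoring recognises an event only by its normal signature. An event that goes wrong may look quite different on an indirect readout, so it drops out of the count and may be entered as something else. A mutant that performs a step badly then appears to skip it.

Your signature is the pause in luciferin intake, and your alternative entry is rupture. If some molts produce a rise, you will obtain a low count even if the mutant attempts as many as wild type. You might then claim both an early exit from molting and a lethal vulval defect, with neither being real. I cannot predict whether this happens in Pristionchus, because the evidence comes from C. elegans and the source of the extra light is unknown.

In C. elegans, however, a steep rise in place of an expected dip can mark a molt in which the pharyngeal cuticle is not shed. The defect can be confined to liquid culture, so your intact plate animals do not exclude it. Please add a run that is stopped after any such rises. Recover animals from the wells, match them to their traces, and include mutants with normal dips. Examine head and vulva by differential interference contrast microscopy. Failed shedding should show as old cuticle attached at the mouth, and rupture as tissue outside the vulva. Then report completed and attempted molts separately, with the culture conditions.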